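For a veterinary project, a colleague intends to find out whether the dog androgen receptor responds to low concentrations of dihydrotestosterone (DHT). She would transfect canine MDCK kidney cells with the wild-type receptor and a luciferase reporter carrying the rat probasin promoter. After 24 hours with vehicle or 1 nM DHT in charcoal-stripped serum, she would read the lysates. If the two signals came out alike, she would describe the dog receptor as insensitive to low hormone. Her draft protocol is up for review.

A flat reading from one reporter at one dose would not support that description, because the construct can determine how much hormone appears necessary.

In COS-7 cells expressing wild-type androgen receptor, 24 hours of 1 nM DHT leaves a prostate-specific antigen promoter reporter almost silent, while 10 nM induces it strongly. In that same system, 1 nM induces GRE2-TATA-Luc, built from two hormone response elements, roughly 25-fold. Findings are not uniform across laboratories, and those figures do not establish a threshold for probasin in dog cells. If her promoter has a similarly late rise, however, she would blame the receptor for a property of the plasmid. She should therefore begin with a pilot.

1. Transfect MDCK cells with the dog receptor, a constitutive control luciferase and either the probasin reporter or GRE2-TATA-Luc.
2. Include wells without receptor plasmid, since the GRE2 elements are not selective for androgen receptor.
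3. Treat replicate wells with vehicle or 0.1, 1 or 10 nM DHT for 24 hours, holding serum and solvent constant.
4. Normalize to the control luciferase, and calculate induction over each construct's own vehicle wells.
5. Compare the vehicle readings as well, because high basal activity can obscure induction.

A good probasin response at 1 nM means she can keep her construct. If both reporters respond only at 10 nM, she should confirm the hormone stock before trying hormone replenishment or reduced serum. If both stay flat throughout, she should check DNA delivery and receptor protein.

If probasin needs 10 nM while GRE2-TATA-Luc responds at 1 nM in a receptor-dependent way, the dog receptor does work at the lower dose. In that case, she should carry out the study with GRE2-TATA-Luc.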